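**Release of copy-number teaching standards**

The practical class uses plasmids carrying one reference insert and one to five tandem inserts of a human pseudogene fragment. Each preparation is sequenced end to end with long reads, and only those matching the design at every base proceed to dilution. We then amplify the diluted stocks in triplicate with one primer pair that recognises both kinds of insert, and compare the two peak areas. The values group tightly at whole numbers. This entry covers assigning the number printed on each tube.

Report these results as plain integers. In genomic samples, one primer pair can miss a copy that carries a primer-site variant, giving a reproducible count that is one too low. Pseudogene targets are particularly vulnerable. Our plasmids have been sequenced in full and every primer site matches, so that cause of undercounting is absent.

1. Match each tube to its sequencing record, because the assurance applies to that particular preparation.
2. Confirm that the no-template control is blank and the peaks are on scale, because contamination and saturation distort ratios.
3. Divide the target area by the reference area and apply the run's calibration, because the two products may amplify with slightly different efficiencies. Do not double the result, since each plasmid has only one reference insert.
4. Average the triplicates and round to the nearest integer, because the remaining scatter is ordinary measurement noise.
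5. Compare that integer with the design to catch swapped tubes, and release the stock if they match. Print "3 copies," for example, without qualification. Further primer sets would add nothing to the sequence evidence.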